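Talin lacking one of its proven binding domains can pull more partner out of a cell extract than intact talin does. The protein normally folds back on itself, and the deletion possibly opens it, revealing other sites. Thus a construct's performance may reflect how its parts restrain one another, as well as which parts it has.

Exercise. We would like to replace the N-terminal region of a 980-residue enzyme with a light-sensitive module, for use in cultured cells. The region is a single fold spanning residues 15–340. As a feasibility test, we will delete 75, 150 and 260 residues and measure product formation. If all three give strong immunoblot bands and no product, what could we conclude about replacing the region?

Solution. The test reads lost activity as a measure of the missing material, although each construct also keeps a piece that could suppress the rest. The enzyme's remainder corresponds to talin's hidden sites, and the surviving portion of the fold to whatever conceals them. The match is loose, because talin's restraint is natural, while this one would be created by cutting. Intact protein is therefore a fair baseline here, and suspicion falls on the partial deletions. Trusting them could end a feasible project.

We could conclude only that those three truncations abolish activity. Whether the region is required stays unresolved, because a protein can be dead with part of a region and functional with none. Before deciding, delete through residues 340, 350 and 365. Compare product formation with wild type and a null control, using an assay that resolves weak activity. If a complete deletion works in independent isolates, use its endpoint as the first junction to try for the new module.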